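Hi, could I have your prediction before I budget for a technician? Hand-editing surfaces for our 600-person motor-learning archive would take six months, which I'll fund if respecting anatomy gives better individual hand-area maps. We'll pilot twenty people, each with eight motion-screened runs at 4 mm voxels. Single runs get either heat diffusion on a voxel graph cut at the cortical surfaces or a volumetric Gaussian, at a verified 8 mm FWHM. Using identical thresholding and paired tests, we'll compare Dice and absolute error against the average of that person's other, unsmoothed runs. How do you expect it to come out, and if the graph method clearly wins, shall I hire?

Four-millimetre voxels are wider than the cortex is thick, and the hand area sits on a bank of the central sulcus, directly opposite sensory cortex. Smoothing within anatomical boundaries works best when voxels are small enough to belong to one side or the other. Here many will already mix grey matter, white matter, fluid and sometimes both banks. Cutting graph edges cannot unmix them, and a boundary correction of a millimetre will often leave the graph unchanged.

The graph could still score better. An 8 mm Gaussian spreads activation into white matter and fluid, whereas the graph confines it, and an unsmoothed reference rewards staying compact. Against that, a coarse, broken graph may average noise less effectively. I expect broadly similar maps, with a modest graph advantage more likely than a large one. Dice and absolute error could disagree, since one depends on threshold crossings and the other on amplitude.

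But would a win show that anatomy helped? FWHM describes how far signal spreads along the available connections, and does not fix how many voxels are averaged. At this resolution the cortex is roughly a sheet one voxel thick. A kernel effectively three voxels across averages about 27 voxels in a volume, but only nine in a sheet. The graph can therefore smooth much less at the same verified width.

Your reference is unsmoothed, so flattening peaks and shifting borders both cost points. If that cost outweighs the benefit of removing noise, the graph could win simply by doing less. That is a risk rather than a certainty, but a narrower Gaussian might deliver the same gain for free.

So don't hire on that win alone. In the same twenty people, also score unsmoothed runs and a Gaussian matched for noise reduction. To find its width, pass white noise through each person's graph and narrow the Gaussian until its median output variance in grey matter matches. Fund the technician only if the graph beats both by enough to justify six months of editing.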